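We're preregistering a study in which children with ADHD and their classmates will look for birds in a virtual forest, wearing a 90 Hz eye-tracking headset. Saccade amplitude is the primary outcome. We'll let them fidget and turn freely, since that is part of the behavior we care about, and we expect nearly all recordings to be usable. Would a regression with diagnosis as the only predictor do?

It will if both groups end up with similar amounts and patterns of missing gaze. Preregister a second fit in case they don't. In this type of search task, an amplitude difference can lose significance when unequal loss is taken into account, although all recordings are usable and most are about 99% complete or better.

For each child, divide invalid samples by total samples and multiply by 100. Plot those values by diagnosis. If the groups differ, report the diagnosis coefficient and confidence interval from both amplitude ~ diagnosis and amplitude ~ diagnosis + percent invalid. Keep both even if the added term is nonsignificant.

This applies even when the loss comes from ADHD-related fidgeting, because gaps caused by a symptom could still distort amplitude. It is also possible that adjustment removes some real difference, and the fits have never been ranked for accuracy, so a weaker effect doesn't expose an artifact.

Commit to the wording now. Use "survives adjustment for overall loss" for a stable estimate and interval. Use "cannot be separated from tracking quality" for substantial shrinkage, an inconclusive result or nonoverlapping loss.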